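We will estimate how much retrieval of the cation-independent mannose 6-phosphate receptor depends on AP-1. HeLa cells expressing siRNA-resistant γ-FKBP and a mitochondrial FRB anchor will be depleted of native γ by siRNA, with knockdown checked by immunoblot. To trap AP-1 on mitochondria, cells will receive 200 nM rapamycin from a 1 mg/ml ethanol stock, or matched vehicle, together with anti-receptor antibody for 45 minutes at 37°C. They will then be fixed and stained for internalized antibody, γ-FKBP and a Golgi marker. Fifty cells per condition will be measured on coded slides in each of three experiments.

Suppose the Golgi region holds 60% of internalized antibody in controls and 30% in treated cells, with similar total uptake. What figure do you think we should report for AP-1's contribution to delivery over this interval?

I start with what differs between the groups besides the location of AP-1. Both share the knockdown, constructs, antibody and ethanol, which is only about 0.02%. Only the treated cells, however, have mTOR inhibited. That can affect endosome and lysosome behaviour, but to explain this result it would have to halve Golgi accumulation within 45 minutes while sparing uptake. That seems unlikely beside the direct removal of an adaptor that sorts this receptor. Rapamycin in cells lacking the anchor would confirm the point, but I expect little effect.

Next I wonder whether shared background really cancels. The Golgi region includes some nearby endosomes, and their signal cancels in a difference but not in a ratio. If it contributed roughly ten percentage points to each group, the reduction would be 30 out of 50, or 60%, instead of 50%. That limits precision without changing the picture.

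Adding drug and antibody together could also let some receptor through before trapping is complete. However, trapping takes only minutes, during which antibody must still bind, enter and reach endosomes, so little should escape.

I would report that about 50% of delivery to the Golgi region over 45 minutes depends on AP-1, calculated as (60 − 30)/60, alongside the absolute fall of 30 percentage points. Similar uptake supports a defect after internalization. The figure describes net accumulation over this interval, and the remaining signal need not all represent AP-1-independent retrieval.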